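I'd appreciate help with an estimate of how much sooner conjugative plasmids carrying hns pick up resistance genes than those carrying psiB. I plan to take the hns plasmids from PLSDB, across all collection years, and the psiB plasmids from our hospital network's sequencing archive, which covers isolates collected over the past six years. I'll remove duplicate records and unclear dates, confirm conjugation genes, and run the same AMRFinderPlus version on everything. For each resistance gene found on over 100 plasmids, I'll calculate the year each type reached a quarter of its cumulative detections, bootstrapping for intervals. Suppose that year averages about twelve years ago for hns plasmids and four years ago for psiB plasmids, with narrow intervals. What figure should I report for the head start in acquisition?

Let's follow a psiB plasmid that picked up a resistance gene twenty years ago. It replicates, transfers between hosts and carries the gene unnoticed until someone collects its host. Our hospital archive cannot see it until six years ago, while an hns plasmid with exactly the same history can enter PLSDB at any time. Neither is observed at the moment of acquisition.

Could that difference produce the whole gap? With steady sampling over six years, we reach a quarter of detections after a year and a half, or 4.5 years ago. That is almost exactly our psiB result, with no biology required. The hns value of twelve years lies outside the range psiB could ever return. Bootstrapping only resamples those same windows, so narrow intervals offer no protection.

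We therefore have no head start to report, and the eight years should not be presented as one. We should draw both types from the same source and collection years, match host and geography as far as possible, and compare the fraction of each type carrying each gene year by year. Even that measures the timing of detection, so a claim about acquisition would need gene gains placed on dated plasmid phylogenies.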